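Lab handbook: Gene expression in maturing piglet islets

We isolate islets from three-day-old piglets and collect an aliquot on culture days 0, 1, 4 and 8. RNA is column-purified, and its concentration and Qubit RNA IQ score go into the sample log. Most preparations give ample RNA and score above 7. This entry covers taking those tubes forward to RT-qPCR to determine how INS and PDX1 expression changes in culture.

1. Presume day 0 and day 1 RNA is degraded, and log acinar contamination at every harvest. Expect an RNA integrity number (RIN) around 2 to 3, probably because acinar cells release RNase. They largely disappear by day 3, so improving RNA can imitate maturation.
2. Run every sample on the Bioanalyzer before reverse transcription. IQ can pass badly degraded RNA that barely amplifies.
3. Require adequate, similar RIN across days, because transcripts decay unequally and normalization may not compensate. At least 7 is good, 5 to 7 needs caution, and below 5 is poor.
4. Plot raw reference-gene Ct against RIN at equal input. Delayed amplification shows where your cutoff belongs.
5. Exclude or recollect failures. If whole early days fail, begin at day 4. If those days are essential, use short amplicons and label the results exploratory.
6. Report RIN and exclusions by day so readers can judge the trend.

Evidence on IQ is limited. Before trusting it alone, compare it with RIN and Ct in our own islet RNA, including severely degraded preparations.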